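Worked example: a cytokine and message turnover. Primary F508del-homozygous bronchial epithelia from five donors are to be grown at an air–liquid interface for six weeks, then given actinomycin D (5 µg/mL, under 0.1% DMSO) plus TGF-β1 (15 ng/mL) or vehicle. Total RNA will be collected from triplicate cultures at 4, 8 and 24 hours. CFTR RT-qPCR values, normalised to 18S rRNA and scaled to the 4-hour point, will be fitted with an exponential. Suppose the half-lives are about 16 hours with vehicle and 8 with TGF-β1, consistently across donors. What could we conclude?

Actinomycin D at this dose stops nearly all transcription, so the subsequent fall in CFTR mRNA reflects the decay of existing message. Scaling to the 4-hour point removes differences in starting level and allows time for the block to take hold. The decay constant is ln 2 divided by the half-life, giving about 0.043 per hour with vehicle and 0.087 per hour with TGF-β1. Between 4 and 24 hours, that leaves about 42% and 18% of the message, respectively.

Actinomycin D also stops ribosomal RNA synthesis, so we should ask whether a falling 18S reference could distort these figures. To matter, 18S would have to decay on a timescale similar to that of CFTR mRNA, but it sits in a large pool of ribosomes that typically last for days. Taking a rough 18S half-life of three days, the corrected CFTR half-lives would be about 13 and 7 hours. Both are slightly shorter, and the difference remains close to twofold. Both groups receive the same inhibitor, and if TGF-β1 did hasten the loss of 18S, that would hide some of its effect on CFTR. The reference is adequate for this comparison.

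Each donor supplies both treated and control cultures, and agreement across five donors, who are the biological replicates, makes a peculiarity of one culture an unlikely explanation. Reduced CFTR transcription cannot account for the steeper decline, because transcription is already blocked in both groups.

We can conclude that TGF-β1 destabilises CFTR mRNA in these differentiated F508del bronchial epithelia, roughly doubling its decay rate and shortening its measured half-life from about 16 hours to 8.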